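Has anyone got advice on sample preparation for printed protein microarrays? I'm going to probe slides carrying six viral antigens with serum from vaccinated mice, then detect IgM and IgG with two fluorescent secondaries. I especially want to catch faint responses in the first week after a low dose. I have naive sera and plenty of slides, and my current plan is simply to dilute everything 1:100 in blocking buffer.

Heat a portion of your first-week and naive sera once at 56°C for 30 minutes, and test it at 1:20 alongside unheated portions at 1:100 in the same run. For each antigen, set IgM and IgG cutoffs separately, using naive sera prepared like the samples they will judge. Reusing unheated cutoffs for heated serum risks false positives.

The reason comes from mouse serum on Luminex beads, where active complement reduces signals roughly two- to tenfold at 1:20. Strong sera remain positive, but faint IgM is lost. Diluting, as you plan to, works there for abundant IgG, yet it fails to reveal weak IgM and makes early IgG fainter.

Is heating sure to help your slides? No, it isn't. You can rely on it to inactivate complement, but the gain was established with one antigen on beads, and results differ between labs. On a printed array it is worth trying, with the paired run as your test. Switch to heated serum if faint samples stand out better from their own negatives, and otherwise stay with 1:100.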